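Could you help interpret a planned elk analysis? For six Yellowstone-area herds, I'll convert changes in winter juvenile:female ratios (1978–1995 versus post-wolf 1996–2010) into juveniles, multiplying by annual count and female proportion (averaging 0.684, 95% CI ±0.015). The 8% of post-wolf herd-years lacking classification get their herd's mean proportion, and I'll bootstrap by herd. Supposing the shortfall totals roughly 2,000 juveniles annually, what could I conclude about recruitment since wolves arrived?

I first check what the multiplication produces. The count times the female proportion gives females, and multiplying by the change in juveniles per female gives the additional juveniles those females would have had at the earlier ratio. Winter is a sensible time to measure this, because calves travel with the herd and have already passed through the heavy mortality of their first summer.

Could filling gaps with herd means distort the total? Only 8% of post-wolf herd-years are affected. The narrow confidence interval describes the mean, so individual years could vary more, but even if every filled proportion were wrong by 0.10 in the same direction, that would be about a 15% error in 8% of the data. For herd-years of typical size, the total would move by roughly 1%, or 25 juveniles. Even gaps concentrated in the largest herd would not plausibly erase 2,000.

I also wonder how much of the change belongs to wolves. Grizzly predation, drought, elk density and female age structure can all differ between periods this long, and together they could account for a substantial share. That limits what I can say about the cause, but it does not undermine a decline in recruitment itself.

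Provided the herd bootstrap interval excludes zero, I would conclude that recruitment to winter has been lower since wolves arrived, with these six herds holding roughly 2,000 fewer juveniles per year than the same numbers of females would have had at 1978–1995 ratios. I would give that interval as approximate, since there are only six herds, and note that the total refers to counted elk. The imputation is fine as planned. The figure measures a recruitment shortfall since wolf arrival, without specifying how many calves wolves killed or what share of the decline they caused.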